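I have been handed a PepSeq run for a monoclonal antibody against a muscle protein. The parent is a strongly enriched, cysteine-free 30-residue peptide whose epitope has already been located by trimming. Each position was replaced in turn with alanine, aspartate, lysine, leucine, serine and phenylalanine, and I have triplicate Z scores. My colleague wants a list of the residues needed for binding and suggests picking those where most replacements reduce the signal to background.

Could any of these replacements lower the signal wherever it sits? That problem arises when a variant gains a lone cysteine, which tends to reduce PepSeq enrichment even far from the epitope. None of our six replacements is cysteine, so I have no such penalty to estimate or allow for.

I will go ahead as suggested. I will average the triplicates, list positions where most replacements fall to background, and check that they lie within the trimmed epitope. Requiring several complete losses already guards against ordinary flanking shifts in either direction.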